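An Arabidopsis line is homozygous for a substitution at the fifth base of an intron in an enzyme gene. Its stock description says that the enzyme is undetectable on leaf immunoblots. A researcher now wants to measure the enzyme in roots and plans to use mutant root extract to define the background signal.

Band intensity reflects background plus protein bearing the epitope. That protein comes from productively spliced transcripts. A weakened donor site can still supply these, in amounts that may differ between tissues, so a leaf blank cannot establish zero in roots. Expect residual enzyme, which subtracting the mutant lane would wrongly discard as background.

It follows that zero must come from validated deletion roots, blotted beside mutant and wild-type roots. Calling their loading-normalized signals D, M and W, the specific signals are M − D and W − D. The residual fraction is therefore (M − D)/(W − D).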